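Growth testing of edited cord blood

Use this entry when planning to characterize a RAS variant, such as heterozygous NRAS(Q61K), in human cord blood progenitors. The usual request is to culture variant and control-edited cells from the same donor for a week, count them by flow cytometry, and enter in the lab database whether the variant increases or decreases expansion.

A RAS mutation's effect on cell yield can change direction with the cytokines supplied. In iPSC-derived blood progenitors, heterozygous KRAS(G13C) cells cycle more and die less than isogenic wild type in SCF plus FLT3L, but are outnumbered by wild type after culture with IL-3. Labs have not all obtained the same result. For another allele in cord blood the question is unsettled, so assume neither direction and check it as follows.

1. Sort both populations with identical gates and record their editing efficiency. Unequal starting populations can produce unequal yields.

2. Prepare SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3. Begin with 50 ng/ml each of SCF, TPO and FLT3L, and 10 ng/ml IL-3. This is the step that matters most, because the first two media isolate the effect of IL-3, while the full cocktail alone could hide an advantage.

3. Seed 4,000 cells per well in 48-well plates as a starting density, with both genotypes in every medium. Include spare lean wells, since sparse cytokine support tends to lower viability and increase scatter.

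4. On day seven, count viable cells with counting beads. Percent viability does not tell you how many cells a well produced.

5. Measure cycling with EdU and a DNA stain, and death by sub-G0/G1 fraction and Annexin V/7-AAD. The same yield can come from different balances of division and loss. Do not infer survival from BCL-xL, which is raised in surviving KRAS(G13C) iPSC-derived progenitors even when their population survives no better.

6. Complete at least three independent experiments, so that one preparation does not determine the ranking.

7. Calculate the variant-to-control yield ratio within each medium, because averaging across media can erase opposite effects. Make three database entries, each giving the cytokines, doses, yield ratio, and cycling and death results.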